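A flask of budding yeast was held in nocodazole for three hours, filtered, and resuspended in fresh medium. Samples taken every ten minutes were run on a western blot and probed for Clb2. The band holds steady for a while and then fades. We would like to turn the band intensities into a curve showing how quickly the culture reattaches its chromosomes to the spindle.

Most people would equate the fraction of Clb2 lost with the fraction of cells reattached. But APC/C destroys Clb2 whether the checkpoint is satisfied or the cell slips past it, so

total loss = loss after satisfaction + loss through slippage.

A blot supplies only the sum. Slippage remains common after washout and can account for over half the cells that fully degrade Clb2. Label the curve "Clb2 degradation (APC/C activation), attachment unknown". To separate the terms, film Mad2-GFP with Clb2-mCherry, counting a cell as satisfied only if Mad2 has left its kinetochores when degradation starts.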